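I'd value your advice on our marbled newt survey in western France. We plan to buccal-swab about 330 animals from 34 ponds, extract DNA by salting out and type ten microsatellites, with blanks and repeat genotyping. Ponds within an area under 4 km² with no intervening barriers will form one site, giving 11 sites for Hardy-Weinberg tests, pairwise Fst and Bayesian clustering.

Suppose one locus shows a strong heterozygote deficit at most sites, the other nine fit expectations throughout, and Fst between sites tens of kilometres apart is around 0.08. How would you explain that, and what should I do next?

Microsatellite typing needs both alleles to amplify. If a primer-site mutation silences one, heterozygotes look homozygous at that locus alone. Could pooling ponds cause your deficit instead? That, like inbreeding, should affect many loci, and nine fit expectations. Poor swab DNA would tend to cause dropout that varies between repeats.

So a null allele is the likeliest explanation. Check that locus for reproducible homozygotes, scoring errors and animals that fail only there, and estimate the null frequency with FreeNA or Micro-Checker. Then drop it and rerun Fst and clustering on the other nine, keeping your 11 sites. If Fst stays near 0.08, as I'd expect, report moderate differentiation, consistent with restricted gene flow.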